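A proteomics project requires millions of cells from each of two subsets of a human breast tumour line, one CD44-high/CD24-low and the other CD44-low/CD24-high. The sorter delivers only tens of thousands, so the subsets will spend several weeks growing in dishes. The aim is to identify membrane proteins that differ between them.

Each harvest contains whichever founders and descendants survive. Preserving a subset therefore requires both survival and offspring of the same phenotype.

Mammosphere medium seems suitable because it enriches stem-like cells in suspension, but that largely reflects selective death. In dishes it can fail both requirements, as non-stem cells die and stem-like cells generate CD24-high epithelial descendants within two weeks.

Hence choose adherent growth in DMEM:F12 with EGF, insulin, hydrocortisone and 10% serum, which can satisfy both for approximately a month. Findings vary between laboratories, so first compare media for 14 days, checking survival, markers and morphology.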